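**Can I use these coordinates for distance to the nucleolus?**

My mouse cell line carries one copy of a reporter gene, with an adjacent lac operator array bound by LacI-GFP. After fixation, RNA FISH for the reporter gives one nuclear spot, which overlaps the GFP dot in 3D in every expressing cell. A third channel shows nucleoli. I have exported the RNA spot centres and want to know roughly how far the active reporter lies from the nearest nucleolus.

Yes, you can use them. An RNA spot misleads when transcripts accumulate away from their gene, which is a concern whenever RNA is your only evidence of the gene's location. Here the GFP dot independently marks the DNA, and your spots overlap it in the very cells being measured.

Segment the nucleoli, convert the coordinates to micrometres using your pixel size and z-step, and find the shortest 3D distance from each spot centre to a nucleolar surface. Report that distribution as the active reporter's approximate distance. No further hybridization is needed.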